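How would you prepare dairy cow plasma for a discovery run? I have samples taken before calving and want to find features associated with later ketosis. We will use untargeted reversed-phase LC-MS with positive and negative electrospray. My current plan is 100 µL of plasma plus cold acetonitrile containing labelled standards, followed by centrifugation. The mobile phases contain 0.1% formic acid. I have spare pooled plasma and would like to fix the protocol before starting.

Add 11.1 µL of 10% aqueous formic acid to each 100 µL of plasma before the acetonitrile, giving 1% by volume. Vortex for 30 seconds and leave on ice for the same short interval every time. Then mix in about 445 µL of cold acetonitrile, chill, spin and recover the supernatant. Do likewise for blanks and controls.

Without that first addition, hydrophobic metabolites may be discarded along with the proteins that carry them. This explanation is unconfirmed, but the practical benefit is more signal in both modes and less scatter, particularly in positive mode. A smaller dose is insufficient, and neither your mobile phase nor acid added to the final vial makes up for it. Your labelled standards could look fine regardless, because they never equilibrate with the proteins.

Support for this is narrow, so verify it in cattle with at least five extractions of your pool each way. Look for higher intensities, lower coefficients of variation and preserved key analytes, especially polar or acid-sensitive ones. Then use one preparation for the whole herd.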